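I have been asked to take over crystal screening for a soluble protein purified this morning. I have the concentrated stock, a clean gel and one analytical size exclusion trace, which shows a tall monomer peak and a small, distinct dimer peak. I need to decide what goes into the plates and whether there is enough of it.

Two distinct peaks arise when any exchange is slower than the run, so this trace may show a mixture still settling. Dimer could predominate after several cold days. I'll refrigerate half the stock undiluted, measure dimer area over monomer plus dimer area daily for at least three days, and fractionate when it plateaus or the protein starts deteriorating. The other half gets separated today. Each time, I'll screen the pools individually and immediately, even if they interconvert, because perhaps only one crystallizes, and only fresh. Precedent is slim, so both get equal treatment.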